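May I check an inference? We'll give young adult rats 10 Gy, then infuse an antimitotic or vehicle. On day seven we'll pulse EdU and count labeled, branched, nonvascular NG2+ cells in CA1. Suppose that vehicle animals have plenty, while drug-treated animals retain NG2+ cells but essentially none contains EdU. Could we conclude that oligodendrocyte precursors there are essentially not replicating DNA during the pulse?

You're defining cells by one marker in perturbed tissue, where other carriers can pad the total, much as T cells sharing a genetic reporter pad counts of innate lymphoid cells. Here dividing microglia, up about eightfold after irradiation, can be branched and NG2+. Measuring the size of the precursor response would require excluding Iba1+ cells.

Your claim, however, rests on an empty count. Microglia may well contribute in vehicle animals, but adding cells cannot produce a zero. If essentially no NG2+ cells incorporate EdU, that holds for the precursors among them, and the vehicle group shows that detection works. So yes, draw that conclusion with the stain you have.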